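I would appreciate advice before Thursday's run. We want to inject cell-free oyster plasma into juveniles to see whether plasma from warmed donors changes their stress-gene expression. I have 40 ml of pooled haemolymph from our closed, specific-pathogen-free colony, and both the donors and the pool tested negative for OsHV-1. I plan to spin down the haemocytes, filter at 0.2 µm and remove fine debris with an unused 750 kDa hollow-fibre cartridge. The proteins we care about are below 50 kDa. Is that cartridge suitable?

Your cartridge is suitable. It would be a poor choice for clearing virus from heavily infected donors, because several percent of OsHV-1 can get through at 750 kDa, and that remainder can be about as deadly by injection as the starting fluid. Such material calls for a 500 kDa starting point and a survival assay to decide whether the filtrate is acceptable.

Your donors come from clean stock, and the pool itself tested negative. There is no heavy viral load for the membrane to reduce, so you can choose it in the ordinary way, for debris removal and protein passage.

1. Keep the haemolymph cold and spin it gently to avoid rupturing the cells.
2. Filter the supernatant at 0.2 µm.
3. Rinse the cartridge and run it at the manufacturer's recommended settings.
4. Measure protein before and after to check recovery.
5. Inject the permeate alongside identically processed plasma from unwarmed colony animals and a seawater control.

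A tighter membrane might lose more protein, and a series of cutoffs with infectivity testing would add nothing useful here.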